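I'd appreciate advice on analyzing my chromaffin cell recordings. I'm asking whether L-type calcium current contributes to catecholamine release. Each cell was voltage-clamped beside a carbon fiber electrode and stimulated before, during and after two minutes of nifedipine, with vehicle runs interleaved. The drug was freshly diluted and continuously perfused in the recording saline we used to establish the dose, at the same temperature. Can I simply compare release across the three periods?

These data arise when depolarization admits calcium, vesicles fuse, and the released catecholamine oxidizes at the fiber. Integrated amperometric charge therefore measures local release.

A dose chosen in saline can mislead when it is transferred to culture medium, where a blocker may lose much of its effect within minutes, even without serum. That calls for measuring block with incubated medium. Your cells, however, received fresh drug in the very saline used to set the dose, so your calibration applies. Keep the concentration and make the comparison you propose.

Integrate the amperometric signal over the same window for each stimulus. For each cell, calculate percentage inhibition as 100 × (1 − charge during drug / charge before drug). Compare this with the vehicle runs to allow for rundown, and inspect recovery after washout. Treat cells as the observations, account for the preparation they came from, and report a confidence interval alongside the change in calcium current.

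A reversible decrease supports a contribution from L-type channels. A narrow interval around zero argues against a substantial contribution with this stimulus.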